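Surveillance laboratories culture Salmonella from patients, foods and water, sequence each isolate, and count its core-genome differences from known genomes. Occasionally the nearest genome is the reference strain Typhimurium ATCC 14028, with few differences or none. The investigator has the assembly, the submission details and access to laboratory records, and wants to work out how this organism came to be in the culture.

Judge origin from handling history, accessory genes and epidemiology, keeping symptomatic patients as provisional cases meanwhile.

The reason is that distance records accumulated mutations, wherever they arose. This control strain's stocks carry few, and so do its descendants circulating outside laboratories. Contamination, laboratory infection and outside acquisition can therefore all yield the same match.

Their other traces differ. Contamination needs opportunity, so check control use and culture a fresh specimen independently. Engineering can leave markers and outside life can add natural plasmids or prophages, so inspect assemblies, although absence proves nothing. Infection needs exposure, so ask about laboratories, food and animals.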